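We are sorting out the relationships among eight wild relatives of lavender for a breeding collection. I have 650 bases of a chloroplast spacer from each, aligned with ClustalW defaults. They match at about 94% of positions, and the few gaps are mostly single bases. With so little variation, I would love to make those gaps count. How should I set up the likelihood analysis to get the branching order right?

I would code those gaps as missing. ClustalW sometimes stacks unrelated bases together even in sequences this similar, and an indel-aware likelihood reads each stack as common descent. That can cost it all its advantage for branching order and leave it a few percent behind. If you later need relative branch lengths, it may still be the better option. The topological margin is uncertain, so test it by simulating lavender-like sequences on known trees, removing their gaps, and realigning with your defaults. Choose whichever treatment recovers more trees after realignment.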